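Wetting soil to a set percentage of its capacity is meant to keep test earthworms comfortably moist. The figure that suits artificial soil can leave them short of water in natural soil, whose fine pores release it less readily.

Tables of protease preferences are meant to identify sites that will be cut. Compiled in test tubes, they can overpromise inside cells, probably because nearby protein structure blocks access. Each guide treats its home conditions as universal.

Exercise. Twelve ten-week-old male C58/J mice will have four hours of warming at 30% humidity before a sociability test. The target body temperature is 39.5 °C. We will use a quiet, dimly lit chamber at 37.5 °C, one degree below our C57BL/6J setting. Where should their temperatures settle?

Solution. A slightly adjusted recipe still assumes that new subjects resemble the old, so large differences go unanticipated. C57BL/6J is the artificial soil or test tube here, and suggests a plateau near 38.5 °C. For C58/J that is too low, and sickness from overheating could be scored as unsociability.

Expect overshoot, with an unknown peak. This strain rests cooler than C57BL/6J, yet holds 39.5 °C in a chamber at just 33.5 °C, five degrees below the standard. Its hyperactivity may contribute, but that is untested. Begin two or three transponder-implanted mice at 33.5 °C and check them every five minutes. Move up by 0.5–1 °C only from a plateau below target, and remove and cool any mouse at 40.5 °C or in distress.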